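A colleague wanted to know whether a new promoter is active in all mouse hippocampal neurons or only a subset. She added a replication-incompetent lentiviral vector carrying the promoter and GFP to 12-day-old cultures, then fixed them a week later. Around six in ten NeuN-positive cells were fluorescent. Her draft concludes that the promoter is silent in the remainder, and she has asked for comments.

That conclusion could mistake failed delivery for promoter silence. By this age, a hyaluronan-rich coat appears to shield some neurons from the vector. She should repeat the transduction with freshly dissolved hyaluronidase at a final 10–30 U/mL, added alongside the vector and left for two days or longer. This should reach more neurons without measurably reducing survival. Support comes from limited rat work, so she should check viability and labelling against mouse wells given vector alone. If the fluorescent fraction rises, her original count probably understated the promoter's reach.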